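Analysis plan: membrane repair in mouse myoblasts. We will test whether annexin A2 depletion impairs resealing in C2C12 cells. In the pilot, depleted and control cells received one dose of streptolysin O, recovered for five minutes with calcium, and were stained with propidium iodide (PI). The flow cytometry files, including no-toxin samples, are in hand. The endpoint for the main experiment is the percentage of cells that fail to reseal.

We will gate at the 99th percentile of each line's live no-toxin peak and count everything above it as incompletely resealed. Partly repaired cells admit little PI, forming a shifted dim peak or intermediate population that a valley gate would call repaired. Because one mild dose and five minutes can let slow cells catch up, we will compare lines after 1–2 minutes of repair across 50–300 ng/ml, keeping gates fixed. Findings differ between laboratories, so we will check for the shift by overlaying treated and no-toxin histograms.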